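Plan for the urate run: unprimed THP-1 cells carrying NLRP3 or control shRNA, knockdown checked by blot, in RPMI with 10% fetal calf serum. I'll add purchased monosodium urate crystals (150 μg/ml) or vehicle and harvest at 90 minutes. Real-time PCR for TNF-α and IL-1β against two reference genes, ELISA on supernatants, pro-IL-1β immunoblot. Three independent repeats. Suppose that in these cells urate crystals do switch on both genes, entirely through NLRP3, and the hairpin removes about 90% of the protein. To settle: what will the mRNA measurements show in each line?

Let's start with what goes into the well. The crystals settle onto the cells, and any LPS they carry would arrive too, helped by serum proteins to signal through TLR4. That would induce both genes without NLRP3, making the two lines look alike. To hide the knockdown effect, though, it would have to rival the crystal response. Urate crystals sold for cell stimulation are normally endotoxin-tested, and undifferentiated THP-1 cells have little CD14, so trace contamination is unlikely to do that. Nothing here points to a dirty lot.

Next we follow the signal through NLRP3, which we are assuming accounts for all the induction. Could the remaining tenth of the protein carry a full response? That would require a large excess of NLRP3 to begin with, which is unlikely in unprimed cells, where its abundance tends to be limiting. Some cells may escape knockdown and contribute a residual signal, so we shouldn't expect exactly a 90% reduction.

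Then we reach the transcripts, which could be made too late or decay before harvest. Both genes can respond rapidly, and 90 minutes is a reasonable window for catching short-lived TNF-α mRNA while IL-1β mRNA is accumulating. An indirect route through released mediators could make the rise modest, but wouldn't reverse the comparison. We extract the RNA before translation, cleavage or secretion can limit the readout, so little IL-1β in the supernatant of these unprimed cells would not contradict a positive PCR result.

We should therefore see both TNF-α and IL-1β mRNA rise above vehicle in the control shRNA line. In the NLRP3 knockdown line, both rises should be strongly blunted, leaving levels near that line's own vehicle baseline, possibly with a small residual induction. The exact fold changes can't be predicted from these facts, but the plan should reveal that difference as it stands.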